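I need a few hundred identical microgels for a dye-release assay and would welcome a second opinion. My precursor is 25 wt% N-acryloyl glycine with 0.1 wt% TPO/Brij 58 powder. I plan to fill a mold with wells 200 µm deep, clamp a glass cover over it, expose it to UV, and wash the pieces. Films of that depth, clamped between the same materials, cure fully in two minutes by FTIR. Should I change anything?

Keep your recipe. That powder threatens uniformity when particles begin as droplets pinching off into oil, because its surfactant lowers interfacial tension and encourages jetting. In that case you would drop to about 0.001 wt%, keep the monomer concentrated, and illuminate for around 20 minutes.

Your particles take their size from the wells, so there is no droplet breakup to disturb. Your films also match the real curing conditions, which makes them a sound guide. Fill the mold evenly, use 0.1 wt% and the same two-minute exposure, and spot-check conversion before washing.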